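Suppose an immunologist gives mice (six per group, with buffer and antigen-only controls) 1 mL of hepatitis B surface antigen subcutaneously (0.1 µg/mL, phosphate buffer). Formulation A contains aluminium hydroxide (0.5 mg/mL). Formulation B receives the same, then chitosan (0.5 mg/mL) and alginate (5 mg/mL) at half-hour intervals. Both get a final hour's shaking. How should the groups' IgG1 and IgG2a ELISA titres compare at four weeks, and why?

If this comparison misled you despite clean controls, I would look first at formulation. Neither buffer nor antigen alone reveals whether the polymers stripped antigen from the alum. Alginate is the likelier culprit, since it is anionic and in tenfold excess over the aluminium hydroxide.

However, a large share of the antigen would have to come off and remain free to reverse the ranking. Hepatitis B surface antigen binds alum tightly, largely by ligand exchange through its phospholipids, and here it gets a head start. Alginate carboxylates compete poorly with that multipoint attachment, while the phosphate buffer is common to both formulations. The chitosan-alginate complex should also trap some of whatever is released. Serious displacement is therefore unlikely, and assaying the supernatants would reveal it.

I would expect B to give the highest titres, followed by A, with antigen alone weak at this 0.1 µg dose and buffer at background. A should produce mostly IgG1 and little IgG2a, reflecting alum's Th2 bias. B should match or exceed that IgG1 and give more IgG2a, because the polymers aid antigen retention and uptake, and chitosan adds innate stimulation that supports Th1 responses. Its response should be more balanced, though probably still led by IgG1.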